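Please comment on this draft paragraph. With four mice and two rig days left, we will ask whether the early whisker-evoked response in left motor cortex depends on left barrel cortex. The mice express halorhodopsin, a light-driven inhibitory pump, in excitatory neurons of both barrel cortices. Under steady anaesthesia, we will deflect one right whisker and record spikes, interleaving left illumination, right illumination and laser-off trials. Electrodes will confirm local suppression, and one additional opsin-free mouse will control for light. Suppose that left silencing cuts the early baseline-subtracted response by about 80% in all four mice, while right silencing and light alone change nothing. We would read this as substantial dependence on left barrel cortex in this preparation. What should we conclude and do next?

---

The claim is that the early motor cortex response depends on left barrel cortex, so the test is whether an 80% reduction could appear without any such dependence.

Heating or a light artefact could alter recorded spikes, but should also do so in the opsin-free mouse. One mouse is a thin control, although the unchanged response under right illumination adds evidence against a general effect of light. Drifting anaesthesia or adaptation to repeated deflections could shrink the response, but neither would single out left illumination among interleaved trials. A global change of state caused by silencing a patch of cortex should also follow right silencing, and the electrodes will show that this control really suppressed its target.

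Light might scatter into left motor cortex and inhibit it directly, which would reproduce the difference between sides. However, the stated expression is in the barrel cortices, so motor cortex neurons have no pump to activate. Any inhibition of barrel cortex terminals there would still be a loss of barrel cortex input.

The strongest alternative is that the whisker signal arrives by another route, perhaps directly from the thalamus, while barrel cortex supplies background excitation that lets it produce spikes. Removing that support could give the whole pattern. Baseline subtraction would not correct for it, because spiking has a threshold, and right silencing would not expose it, because the support could be mainly ipsilateral. The design therefore cannot distinguish carrying the signal from enabling it. Yet both are forms of dependence on left barrel cortex. This alternative would undermine a claim of direct relay, which the draft does not make.

Four mice give only a rough estimate of the effect's size, but a reduction this large within every animal would justify considerable confidence in its existence. The remaining 20% could reflect incomplete suppression or another input, and the claim holds either way.

The proposed conclusion of substantial dependence in this anaesthetised preparation should stand. The two remaining rig days should go to the experiment as designed, with the result reported in those words.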